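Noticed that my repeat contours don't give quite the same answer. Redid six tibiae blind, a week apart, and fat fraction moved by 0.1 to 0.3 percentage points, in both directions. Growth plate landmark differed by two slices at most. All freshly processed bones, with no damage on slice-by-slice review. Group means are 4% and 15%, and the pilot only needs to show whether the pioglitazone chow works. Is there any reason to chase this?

No. Differences of 0.1 to 0.3 percentage points in both directions are ordinary contouring noise, and tiny beside an 11-point gap between groups. I'll keep the original contours, note the repeatability for the methods, and get on with the group comparison using the same landmark rule and threshold.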